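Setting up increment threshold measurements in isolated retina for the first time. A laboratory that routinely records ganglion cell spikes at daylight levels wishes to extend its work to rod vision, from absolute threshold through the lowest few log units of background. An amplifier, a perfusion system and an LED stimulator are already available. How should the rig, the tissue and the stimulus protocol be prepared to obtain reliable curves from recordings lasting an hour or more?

Put most of the effort into darkness, because stray light flattens the foot of the curve. Enclose the rig, cover indicator lights, keep monitors outside, and use infrared viewers with illumination around 940 nm. Attenuate the LEDs with calibrated neutral density filters, using separate flash and background channels that switch fully off. Measure power and spectrum at the tissue plane and convert to R*/rod, assuming a collecting area near 0.5 square microns for mouse.

Dark adapt animals overnight and dissect under infrared. Store pieces in a lightproof container of carbogenated Ames' medium, and perfuse at 6 to 8 mL/min, holding a steady temperature between 32 and 35°C. Loose cell-attached recording suits long runs, and mouse On alphas are a good first target. An array is better if you need populations.

Use 10 to 20 ms flashes over a spot about 500 microns wide, starting around 0.001 R*/rod. Interleave five or six strengths in twofold steps, with blanks and 20 to 30 repeats each. Collect all dark responses first, on a fresh piece. Then raise backgrounds from 0.01 to 100 R*/rod/s in half-log steps, adapting for two minutes at each and shifting the flashes upward as needed. Define threshold by a fixed criterion, such as a signal-to-noise ratio of one.

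Rundown looks just like adaptation, so measure gain on a reference background near 0.05 R*/rod/s before the series and between levels, letting it plateau each time. Confirm that responses there are linear and repeatable. In primate On parasol cells, dark gain depends on light history even without appreciable bleaching, so test your cells for this before using darkness as a drift check.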